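A match in size or mobility can be shared by several things, so it tends to hide variety. In fungal extracts, a spot level with the auxin standard on a chromatography plate may be another metabolite. Its colour, and whether it strengthens when the fungus is fed auxin's precursor, help to decide.

Likewise, a bacteriophage preparation may pass as pure because its particles have one density and one shape, although it contains two distinct phages. Reading the genomes separates them. Both problems yield to a property unrelated to the first.

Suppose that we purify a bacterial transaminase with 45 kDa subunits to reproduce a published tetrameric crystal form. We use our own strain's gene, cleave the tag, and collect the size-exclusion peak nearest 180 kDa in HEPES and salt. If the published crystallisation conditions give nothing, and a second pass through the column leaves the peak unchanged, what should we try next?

Repeating a separation asks the same question twice. Our peak, like the spot or the band, could contain something else or a mixture. We may be overestimating its tetramer content and about to waste protein on wider screens. Crystallisation fails for many reasons, so this is a suspicion to test.

A hexamer can elute like a known tetramer, and a lone cysteine difference between strains can change the assembly. Before screening again:

1. Align our sequence with the crystallised one, marking cysteines.
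2. Run SDS-PAGE with and without reductant.
3. Measure native mass spectra at 0.4, 4 and 40 µM, and cross-check by mass photometry near 100 nM. Look for 270 kDa as well as 180 kDa.
4. If linked dimers appear, remeasure with DTT or with the cysteine replaced, and screen whichever preparation proves uniform.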